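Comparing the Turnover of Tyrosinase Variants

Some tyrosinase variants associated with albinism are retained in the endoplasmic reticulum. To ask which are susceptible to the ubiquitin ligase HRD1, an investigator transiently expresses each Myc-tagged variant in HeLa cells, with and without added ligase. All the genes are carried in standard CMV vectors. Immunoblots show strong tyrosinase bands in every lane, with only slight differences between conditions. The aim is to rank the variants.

A ranking is meaningful only while the cell has degradation capacity to spare. A CMV-driven substrate can persist despite binding an abundant effector, probably because endogenous ubiquitination and extraction factors are fully occupied. Sensitive and resistant variants then look alike.

The principal remedy is to make less substrate. Transfer the variants to a moderate promoter, such as SFFV U3, leaving HRD1 under CMV. Test 50 to 500 ng of substrate plasmid per well in six-well plates, equalizing total DNA. Simply diluting the CMV construct is less dependable, since individual cells may remain overloaded.

At each dose, divide the tyrosinase signal with added HRD1 by that without. Divide again by the corresponding ratio for an unrelated protein with the same tag and vector. Adopt the lowest quantifiable dose at which this fraction has reached a plateau. Adjust HRD1 afterward, remembering that an excess can erase differences between variants. Include a known sensitive substrate, and verify losses with a chase.

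Support for the promoter effect is qualitative and confined to one effector and substrate family in HeLa cells. A CMV design that already lies on the plateau remains acceptable.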